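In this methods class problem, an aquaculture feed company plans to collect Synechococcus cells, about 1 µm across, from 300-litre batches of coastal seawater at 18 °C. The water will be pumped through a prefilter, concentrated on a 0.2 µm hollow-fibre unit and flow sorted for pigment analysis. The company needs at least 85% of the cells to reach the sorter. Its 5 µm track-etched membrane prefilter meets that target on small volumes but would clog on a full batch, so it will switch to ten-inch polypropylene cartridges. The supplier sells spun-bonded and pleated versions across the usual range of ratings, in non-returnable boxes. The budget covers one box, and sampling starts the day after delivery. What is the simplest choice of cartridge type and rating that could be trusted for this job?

The tempting choice is a 5 µm cartridge, since that rating already works for you. But your track-etched membrane is a thin sieve with uniform holes, whereas polypropylene cartridges are mats of fibres that also catch particles well below their rating. Seawater weakens the electrostatic repulsion that keeps cells off those fibres, so your small-volume success does not establish that a 5 µm cartridge would pass 85%.

Would pleating solve this? It helps, because the medium is thinner and has more area than a spun-bonded wall. It is still fibrous, however, and a fine grade could retain more cells as debris builds up over 300 litres. A cartridge could therefore pass a quick trial and fail late in the batch. With one non-returnable box and a day in hand, you have no way to recover from that.

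Could a coarse grade fail instead? It would admit more algae and grazers, but the sorter can distinguish Synechococcus by scatter and phycoerythrin fluorescence, and prompt processing limits grazing. Extra debris may slow the hollow-fibre unit, although tangential flow tolerates small particles reasonably well. The prefilter mainly needs to stop material that could block fibre channels, typically half a millimetre or more wide. The narrower sorter nozzle can be protected after concentration, when the volume is small.

Losses in the concentrator also count against your 85%, which further favours losing as little as possible here.

I would buy pleated polypropylene rated at about 50 µm. I am fairly confident it will pass nearly all free cells, though less sure of recovery through the whole process. Strain the concentrate through roughly 35 µm mesh just before sorting, and compare total cell numbers in the raw water and strained concentrate on the first batch.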